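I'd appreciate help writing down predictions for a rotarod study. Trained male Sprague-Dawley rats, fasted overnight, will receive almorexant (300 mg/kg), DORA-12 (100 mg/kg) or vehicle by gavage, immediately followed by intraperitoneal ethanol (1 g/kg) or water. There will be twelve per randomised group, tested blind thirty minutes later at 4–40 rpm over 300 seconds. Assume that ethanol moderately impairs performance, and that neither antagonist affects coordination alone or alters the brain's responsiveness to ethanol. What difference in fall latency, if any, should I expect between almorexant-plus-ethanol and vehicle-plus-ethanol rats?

With brain sensitivity unchanged, a difference would require different amounts of ethanol to reach the brain, so let's follow the dose. It passes from the peritoneum mostly into portal blood, through the liver, and into body water, equilibrating with the brain within minutes. Almorexant or its vehicle could alter gastric emptying, but injected ethanol bypasses the stomach, and the small gavage volume barely changes its distribution space.

Could almorexant change how much is lost before testing? Ethanol is converted to acetaldehyde and acetate mainly by alcohol and aldehyde dehydrogenases, with little escaping in breath or urine. Rats clear roughly 0.3 g/kg per hour, so only about 15% of your dose disappears in thirty minutes. Even halving clearance would raise the level at testing by only about 10%. That degree of inhibition is unlikely, since almorexant is still being absorbed and its likelier interactions involve cytochrome P450, a minor route for this ethanol dose.

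I would predict essentially no difference in fall latency between almorexant-plus-ethanol and vehicle-plus-ethanol rats. Both should fall moderately earlier than their water-injected controls, by about the same amount, and DORA-12-plus-ethanol rats should behave similarly.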